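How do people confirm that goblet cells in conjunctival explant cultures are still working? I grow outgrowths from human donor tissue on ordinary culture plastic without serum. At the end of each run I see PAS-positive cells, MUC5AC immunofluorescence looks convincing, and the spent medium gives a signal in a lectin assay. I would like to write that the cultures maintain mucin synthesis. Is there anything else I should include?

You need evidence that the mucin is being replaced. Everything you describe can be seen in outgrowths with no detectable MUC5AC mRNA, possibly because they are using up what they arrived with. Under your conditions, I would expect that outcome.

On your next run, keep RNA and protein from dispase-isolated epithelium on the day of dissection. Much of the decline happens within a week, so a later baseline would hide it. Collect outgrowths from that same donor at 7 and 14 days, leaving the tissue pieces out.

Give RT-qPCR priority. Subtract the mean Cq of several stable reference genes from the MUC5AC Cq to get ΔCq. With near-perfect efficiencies, the fraction remaining is 2^−(cultured ΔCq − fresh ΔCq). If the references and fresh target amplify but the cultured target does not, the culture fails however good it looks.

Also check that a MUC5AC blot keeps its smear at roughly 500 kDa and higher. Run your lectin assay on both cells and medium, with matched collection times, and correct for cell protein. Write "maintain" only if transcript, smear, stores and release all stay steady. There are no established cutoffs, so judge declines against the scatter between sister wells.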